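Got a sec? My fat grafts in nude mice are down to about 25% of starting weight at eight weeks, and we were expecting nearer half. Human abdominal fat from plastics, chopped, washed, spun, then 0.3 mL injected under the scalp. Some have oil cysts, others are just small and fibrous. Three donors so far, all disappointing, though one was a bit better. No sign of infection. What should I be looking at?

I'd look first at graft geometry. Oil cysts and fibrosis suggest ischaemic fat necrosis, and a 0.3 mL bolus is around 8 mm across, while only the outer millimetre or so does well. Lay it down in thin threads as you withdraw, or try 0.1 to 0.15 mL deposits without tightening the scalp.

Next is processing damage. Cut cleanly to about 1 to 2 mm, discard cauterised and fibrous tissue, and inject slowly through a 14 to 16 gauge cannula. Settle by gravity or spin briefly at around 400 g. Then consider delay, and aim to graft within two to four hours of excision. Donors vary, but three poor results point towards the method.

For a quick check, spin a sample after passing it through your needle. A substantial fresh oil layer means you're rupturing adipocytes. Perilipin staining of existing grafts also helps, as a live rim around a dead centre suggests ischaemia, while loss throughout suggests damaged input. Drain and weigh what you inject, because fluid inflates the starting weight.

With the next donor, compare current and gentler preps, each as a bolus and as threads, including intact pieces placed through an incision. If all do badly, try fresh lipoaspirate, bearing in mind that 25% is within the reported range for this model.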